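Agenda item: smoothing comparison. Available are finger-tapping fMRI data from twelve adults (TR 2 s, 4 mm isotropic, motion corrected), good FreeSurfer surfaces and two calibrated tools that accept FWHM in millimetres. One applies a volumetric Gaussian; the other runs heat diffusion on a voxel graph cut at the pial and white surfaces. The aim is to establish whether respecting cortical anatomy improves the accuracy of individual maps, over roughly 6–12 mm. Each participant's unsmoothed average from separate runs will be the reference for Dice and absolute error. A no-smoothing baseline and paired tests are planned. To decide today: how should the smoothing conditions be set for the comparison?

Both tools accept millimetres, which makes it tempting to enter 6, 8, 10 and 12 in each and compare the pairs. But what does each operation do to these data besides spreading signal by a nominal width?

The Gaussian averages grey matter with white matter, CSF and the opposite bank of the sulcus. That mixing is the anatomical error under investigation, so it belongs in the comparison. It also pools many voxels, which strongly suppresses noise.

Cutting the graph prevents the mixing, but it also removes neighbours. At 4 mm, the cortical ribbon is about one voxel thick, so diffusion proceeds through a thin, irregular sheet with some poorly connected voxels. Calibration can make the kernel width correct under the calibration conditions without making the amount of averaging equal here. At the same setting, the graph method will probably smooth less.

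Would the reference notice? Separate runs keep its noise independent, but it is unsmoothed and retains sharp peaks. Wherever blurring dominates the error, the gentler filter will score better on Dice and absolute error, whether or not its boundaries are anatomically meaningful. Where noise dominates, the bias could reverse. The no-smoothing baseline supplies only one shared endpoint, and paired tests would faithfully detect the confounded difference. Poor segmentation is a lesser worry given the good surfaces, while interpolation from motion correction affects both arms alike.

What, then, has to be equal? FWHM, whether entered or measured, describes how far values spread, whereas noise reduction depends on how many are pooled. An even average three voxels across takes in 27 voxels in a volume but nine in a sheet. The width is the same, yet the sheet retains about 1.7 times the noise standard deviation. The real mismatch may differ, but there is a clear risk of mistaking it for an anatomical benefit.

It can be measured directly. Averaging N independent values divides their variance by N, so smoothing unit-variance white noise and taking the reciprocal of the output variance gives the effective number of voxels pooled.

Run diffusion at 6, 8, 10 and 12 mm, and pair each setting with a Gaussian narrowed to give the same median effective number in grey matter, using each participant's own grid and graph. Keep the no-smoothing baseline. Because real noise is spatially correlated, check that residual variance in the actual data is also similar within pairs. Credit anatomy only with an advantage that survives this matching.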